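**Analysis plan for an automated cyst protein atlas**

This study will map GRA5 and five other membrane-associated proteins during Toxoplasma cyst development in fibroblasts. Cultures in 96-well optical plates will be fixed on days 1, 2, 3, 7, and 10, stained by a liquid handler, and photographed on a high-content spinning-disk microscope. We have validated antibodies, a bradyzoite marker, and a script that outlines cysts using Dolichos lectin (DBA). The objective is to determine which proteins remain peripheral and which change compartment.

**Rationale.** Permeabilization will be a design factor at every age. A single detergent-containing diluent would simplify automation, but even 0.01% saponin can preferentially strip GRA5 from mature cysts. Imaging more wells would not remove that bias.

**Preparation.** All wells will receive 4% paraformaldehyde for 10 minutes, followed by 0.1 M glycine. Each protein and age will have three arms.

The primary arm will receive a 10-minute pulse of 0.01% saponin. After washout, all blocking, antibody, lectin, and wash solutions will be detergent-free and delivered through flushed lines.

The access arm will be blocked with 0.01% saponin for 30 minutes at room temperature and kept in saponin throughout staining, revealing walls at days 2 and 3.

The extraction arm will follow that schedule with 0.2% Triton X-100 instead. This exposes day-1 walls but weakens peripheral GRA5 even in young cysts.

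**Detection.** The script will be changed to find cysts in transmitted light and confirm them with the bradyzoite marker. DBA-based detection would discard pulsed cysts from days 1 to 3.

**Outcomes.** The primary outcome is the number of cysts with peripheral signal divided by the number imaged, with arms never pooled. Where DBA is detectable, we will also mask the widest plane, measure concentric one-pixel layers, subtract background, and scale each channel to its maximum. Peaks at or immediately outside DBA will be classed as "wall or membrane," because the instrument cannot resolve the two cleanly.

**Interpretation.** Peripheral loss will count as candidate relocalization only if it also appears in the primary arm. Loss confined to continuous detergent will be flagged as probable extraction. Dark pulsed interiors will not be scored as protein-free, since puncta in other arms could reflect either displacement or improved access.

**Pilot.** Existing evidence covers one strain, and sensitivity differs among proteins. Every antibody will first be tested in all arms on days 1 and 10.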